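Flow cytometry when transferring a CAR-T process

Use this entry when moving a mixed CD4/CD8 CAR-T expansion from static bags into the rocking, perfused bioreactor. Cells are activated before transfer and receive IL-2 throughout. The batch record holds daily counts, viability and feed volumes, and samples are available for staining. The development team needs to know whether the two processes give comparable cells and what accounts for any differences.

Check activation directly, however well the cells grow. In plates, gentle agitation can lower CD25 and ICAM-1 on preactivated primary CD4+ cells despite IL-2, though evidence is limited. Do not assume that direction in perfused reactors. Labs find CD25 either higher or lower, and effects on ICAM-1 and clustering are unsettled.

1. Seed both vessels from the same donor's activated cells, so that they start alike.
2. Match feeding, density and gas exchange as closely as possible, because these change along with motion.
3. Stain both markers at transfer, around 48 hours and at harvest in both vessels, since differences can develop over time.
4. Record live singlet intensity and percent positive, also viewing CD4 and CD8 cells separately. Percentages can hide dimming.
5. Calculate log2(reactor intensity / bag intensity) per donor and marker to find your own system's direction.
6. Assess clusters and viability at those same times, since dispersal cannot be presumed.
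7. Report shifts as effects of the whole process, because this comparison isolates neither agitation nor lost contact.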